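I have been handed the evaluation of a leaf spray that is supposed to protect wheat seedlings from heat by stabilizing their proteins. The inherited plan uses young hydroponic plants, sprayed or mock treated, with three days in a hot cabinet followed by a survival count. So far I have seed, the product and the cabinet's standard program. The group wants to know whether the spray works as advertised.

First I need to split both treatments between moderate humidity and nearly saturated air. Anything that closes stomata or coats leaves could win the inherited assay just by saving water. Keeping the tanks full won't exclude that, because shoots dehydrate whenever evaporation outruns root supply.

In young rice, days near 42°C can make that loss fatal, and humid air can save plants even while limiting their cooling. That evidence is narrow, and I can't assume wheat follows it. I'll pilot for partial survival and log leaf and solution temperatures to see which effect dominates.

I'll also weigh leaves fresh, after an overnight soak, and after drying, sampling through at least 36 hours. Relative water content is 100 × (fresh − dry)/(soaked − dry).

If sprayed plants stay wetter and their survival benefit fades near saturation, I'll credit water retention for at least part of it. If a benefit persists, cellular protection deserves a direct test, though I still won't have shown that proteins were stabilized.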